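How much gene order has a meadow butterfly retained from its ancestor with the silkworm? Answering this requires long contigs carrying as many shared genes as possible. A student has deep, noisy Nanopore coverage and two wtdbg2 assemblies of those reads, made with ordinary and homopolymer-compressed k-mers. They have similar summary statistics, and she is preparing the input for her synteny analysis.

Begin with the reads, which often misstate homopolymer lengths. Compressing each homopolymer to one base lets seeds match despite those errors, but discards length information that ordinary seeds retain. Each seed type therefore probably finds overlaps the other misses. Different overlaps produce different breaks and missing genes, so choosing one assembly can needlessly shorten synteny blocks.

Let A and B be the sets of complete BUSCO identifiers in the stronger and weaker assemblies, scored identically against N genes. Their union contains |A| + |B \ A| genes, where B \ A means those complete only in B. Combining them can thus raise completeness by at most roughly |B \ A| / N. Totals alone cannot supply this quantity. Likewise, aligning the assemblies reveals bridgeable breaks that N50 cannot show.

Where they complement each other, apply quickmerge with the stronger as query, `-ml 10000`, and `-l` near the weaker's N50. Not every gene will transfer, and practical evidence is sparse. Retain the result only if it exceeds both equally polished inputs in completeness and contiguity without excess duplication or size. Polish, purge haplotigs and verify joins, since false ones mimic rearrangements.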